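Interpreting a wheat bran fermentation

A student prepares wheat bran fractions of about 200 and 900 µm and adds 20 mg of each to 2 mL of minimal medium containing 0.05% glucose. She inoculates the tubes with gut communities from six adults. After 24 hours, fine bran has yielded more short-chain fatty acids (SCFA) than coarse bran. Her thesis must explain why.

Bran is both a food and a physical surface, and milling changes both roles. Particles with no food value can modestly increase SCFA, perhaps by offering attachment sites or separate niches, although the mechanism is unproven. The expected order is fine particles, then coarse, then none, even after a day in 5% glucose.

Before crediting nutrient access, she should repeat the incubation with washed 200 and 900 µm glass beads at several masses from 0 to 500 mg, using the same donors. Every tube in this series needs the same fermentable carbon, as her trace of glucose would yield too little SCFA to expose an effect. She can try both 5% glucose and a level giving bran-like yields.

She then fits SCFA ~ bead size + bead mass + (1 | donor) and looks for production rising with mass and falling with diameter. A fine-bead advantage at bran-like surface areas would suggest that access explains only part of her result. Such matching is untested and approximate, and laboratories have obtained mixed results, so she must establish the effect in her own system.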